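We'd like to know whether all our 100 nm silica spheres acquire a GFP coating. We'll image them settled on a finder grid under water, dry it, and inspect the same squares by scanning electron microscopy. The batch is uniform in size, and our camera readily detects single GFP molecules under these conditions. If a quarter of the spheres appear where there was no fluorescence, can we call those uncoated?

Faint coatings escaping detection would be the obvious objection, but single-molecule sensitivity largely answers it. What concerns me is identifying things by their location after removing the fluid they lay in. A receding waterline can pick up small objects and leave them elsewhere.

I suspect that coated spheres could land on previously dark patches, inflating your uncoated fraction. You couldn't call them bare without showing that they had stayed still.

Cellulose nanocrystals do move on drying, and depositing them in 1% gelatin keeps them fixed, dispersed, fluorescent and visible in TEM. Try it here by mixing a dilute suspension with an equal mass of 2% gelatin, holding at 45 °C for 15 minutes, and cooling. Give 5 µL two minutes on the grid, blot, image promptly, and dry without rinsing. Silica needs its own test, and a surface-imaging microscope may be more hindered by the film. Before counting dark spheres, confirm that the bright ones keep their pattern in both images, and use TEM if the gelatin masks their outlines.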